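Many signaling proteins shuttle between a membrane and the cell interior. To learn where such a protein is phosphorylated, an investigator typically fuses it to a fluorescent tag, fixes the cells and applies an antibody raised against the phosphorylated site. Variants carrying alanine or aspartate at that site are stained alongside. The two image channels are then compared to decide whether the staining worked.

Do not require untreated wild type to match its tag. If phosphorylation accompanies departure from the membrane, the brightest pool may carry almost no phosphate. Trap the departing protein, using brefeldin A where trafficking is sensitive, and look for internal staining that overlaps the tag and is absent from identically treated knockouts. Nor is the aspartate variant automatically negative. Some antibodies bind it well, and because phosphatases cannot remove aspartate, it can stain where wild type cannot. Check recognition by blot first. Such staining demonstrates detection, not phosphorylation.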